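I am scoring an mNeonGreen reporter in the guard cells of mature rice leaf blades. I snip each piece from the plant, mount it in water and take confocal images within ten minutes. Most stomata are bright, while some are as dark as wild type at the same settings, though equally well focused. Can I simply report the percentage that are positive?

Yes. Preparation-related loss is a concern when rice blades are fixed and cleared in ClearSee. There, mClover3 needs scraping and three hours of fixation under cycled vacuum, mTurquoise2, mKOκ and tdTomato need only 1.5 hours, and mNeonGreen survives poorly even after overnight fixation. Your pieces go straight from plant to microscope in water, so that loss cannot arise, and guard cells are visible without clearing. Set your threshold from wild type, keep settings constant, and divide positive stomata by all stomata scored. Summarise the percentages across independent plants.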